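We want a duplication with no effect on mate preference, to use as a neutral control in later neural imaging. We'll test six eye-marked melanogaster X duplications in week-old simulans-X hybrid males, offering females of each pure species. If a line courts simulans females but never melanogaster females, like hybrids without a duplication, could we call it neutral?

You would be certifying something as intact from one overwhelming challenge, and a weakened system can still answer that in full. A yeast mutant with faulty peroxisome import similarly passes inspection while its carrier protein is plentiful, and fails once the excess is removed.

Melanogaster females probably supply more deterrent cues than rejection requires. Your "neutral" duplication could therefore shift preference unnoticed and distort every later comparison.

Test it against F1 hybrid females, which these males sometimes court, and against simulans females, with around 80 males for each. Calculate F1 minus simulans courtship within every line, and choose one whose preference for simulans is typical of the set. Don't demand a match to duplication-free males, since carriers generally court much less.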